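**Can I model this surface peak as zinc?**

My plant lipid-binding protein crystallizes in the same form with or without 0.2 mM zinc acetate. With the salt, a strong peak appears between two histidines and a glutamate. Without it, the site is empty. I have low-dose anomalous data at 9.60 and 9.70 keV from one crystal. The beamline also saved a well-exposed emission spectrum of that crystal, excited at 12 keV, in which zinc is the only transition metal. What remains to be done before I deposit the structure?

**Best answer**

You can make the usual assignment with the data you have, provided the peak jumps across the zinc edge.

Dependence on an added salt can mislead when the salt supplies a weak binder such as Mn²⁺. Histidines and carboxylates generally prefer zinc, so traces from reagents, labware or the protein can take much of the site. The added metal still gives a jump at its own edge, and the mixture goes unnoticed unless the site is also measured at the edges of zinc and any other metal seen by fluorescence.

In your case, the added metal is zinc itself, and the spectrum offers no competitor. Your two datasets already bracket the relevant edge, so proceed as follows.

1. Process both datasets with Friedel mates kept separate, and cut them to the same resolution.
2. Calculate an anomalous difference map from each, using the same model phases.
3. Read the peak height at the site and the mean height at well-ordered sulfurs. Heights in σ depend on each dataset's noise, so compare A = f″(S) × site peak / mean sulfur peak. Use 0.4 electrons for f″(S) at both energies.
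4. Check that A rises sharply from 9.60 to 9.70 keV. The f″ of zinc goes from about 0.5 to 3.9 electrons. This jump places zinc at the site, which the spectrum alone cannot do.
5. Build zinc and refine it. Inspect the ligand distances and residual density, and compare its B-factor with those of the coordinating atoms. Allow partial occupancy if needed. Dividing the rise in A by 3.4 gives a cross-check, although only a rough one because sulfur peaks are weak and B-factors differ.
6. Deposit the model with both datasets, and describe the spectrum and the jump as your evidence.

This identifies the metal in your crystal. Whether the protein binds zinc in the plant is a separate question.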